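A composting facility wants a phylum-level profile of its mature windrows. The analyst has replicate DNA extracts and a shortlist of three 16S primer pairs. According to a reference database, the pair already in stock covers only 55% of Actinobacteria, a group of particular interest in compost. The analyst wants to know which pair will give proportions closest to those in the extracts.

Sequence the same extracts with each pair and compare the reads with group-specific qPCR, looking for excesses as well as deficits. The reason follows from how reads arise.

Group i starts with a share pᵢ of N gene copies and is amplified aᵢ-fold, giving Npᵢaᵢ products. Sequencing samples the pooled products, so its read share is

rᵢ = pᵢaᵢ / Σ(pⱼaⱼ).

The denominator is the community's mean amplification, ā. Hence rᵢ/pᵢ = aᵢ/ā.

Database coverage appears nowhere in this ratio. Despite their 55%, Actinobacteria gain share if the local lineages amplify better than average, perhaps because competitors match worse.

To find the ratio, estimate pᵢ as group qPCR copies divided by total bacterial copies. Judge departures of rᵢ/pᵢ from 1 against replicate scatter. Favour a pair with ratios near 1, good richness at equal depth, consistent replicates and few organelle reads.

Compare weighted primer scores with plain mismatch counts too, since limited evidence suggests the counts track reads better. Mismatches near the 3′ end can still cause losses, and qPCR is itself imperfect, so check important conflicts with a mock community.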